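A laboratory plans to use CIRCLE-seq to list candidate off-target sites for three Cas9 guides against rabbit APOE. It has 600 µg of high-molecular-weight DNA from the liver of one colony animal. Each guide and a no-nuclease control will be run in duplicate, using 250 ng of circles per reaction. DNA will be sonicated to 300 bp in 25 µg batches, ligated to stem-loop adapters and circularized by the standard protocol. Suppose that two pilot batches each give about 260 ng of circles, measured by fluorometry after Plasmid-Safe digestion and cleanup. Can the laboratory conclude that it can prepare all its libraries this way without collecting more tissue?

We have three guides and one control, each in duplicate, so we need eight reactions at 250 ng, or 2 µg of circles. At 260 ng per batch, that takes eight batches and 200 µg of genomic DNA. The stock supports 24 batches including the pilots, or about 6.2 µg of circles. To trust that margin, we need the measured material to be usable circles, later batches to behave like the pilots, and no large loss to remain uncounted.

The first is the most vulnerable, because a fluorometer reports double-stranded DNA whatever its shape. If circularization were poor and digestion incomplete, linear fragments could supply much of the signal, and their free ends would later accept sequencing adapters without any Cas9 cleavage. But our measurement follows Plasmid-Safe, for which short linear duplexes are good substrates, and a cleanup that removes the digestion products. A recovery of about 1% is also unsurprising after shearing, adapter ligation, exonuclease selection and dilute circularization. Nothing here suggests failed digestion, and the no-nuclease controls already measure that background. Liver is rich in circular mitochondrial DNA, but sonication to 300 bp breaks it along with everything else, so it gains no special protection.

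Scaling up means repeating the same 25 µg preparation on the same DNA, so the ligation conditions stay as piloted. Two batches tell us little about variance, but the average would have to fall to about 83 ng, a third of what both gave, before we ran short. Losses during cleavage and library preparation come after the 250 ng input and are already allowed for. Even giving each guide its own duplicate control would take only twelve batches.

We therefore run very little risk of exhausting the DNA, and the laboratory can prepare all its libraries as planned without collecting more tissue.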